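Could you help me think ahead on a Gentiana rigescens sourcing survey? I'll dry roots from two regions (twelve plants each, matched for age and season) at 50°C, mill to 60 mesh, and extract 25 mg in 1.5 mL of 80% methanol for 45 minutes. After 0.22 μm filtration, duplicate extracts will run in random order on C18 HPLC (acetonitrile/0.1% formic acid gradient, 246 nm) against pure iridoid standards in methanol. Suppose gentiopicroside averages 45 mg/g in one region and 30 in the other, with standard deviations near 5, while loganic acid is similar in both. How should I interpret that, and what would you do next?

If this result proved wrong despite agreeing duplicates and clean calibration, I'd look first at what the standards never experience: extraction, filtration and the root matrix. To create the gap, though, recovery would have to be a third lower in one region. Gentiopicroside dissolves readily in 80% methanol, the powder is fine, and 60 mL per gram is generous. At 0.5–0.75 mg/mL, filter adsorption should be trivial, and a hidden peak would need to be half the size of the real one. I'd expect modest, shared losses.

Drying is also invisible to those controls, since thick roots stay moist longer, allowing enzymatic breakdown. Similar loganic acid doesn't exclude that, because the compounds differ in stability. Still, a one-third differential loss seems unlikely in matched roots dried identically.

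I'd therefore read this as a real difference: about 50% more gentiopicroside, or 15 mg/g (95% interval roughly 11–19). Similar loganic acid argues against a general dilution of all constituents, but I couldn't separate genetics from growing conditions. Next I'd confirm absolute contents with a re-extraction and spike recovery from each region, then sample more sites and a second harvest before committing to the richer source.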